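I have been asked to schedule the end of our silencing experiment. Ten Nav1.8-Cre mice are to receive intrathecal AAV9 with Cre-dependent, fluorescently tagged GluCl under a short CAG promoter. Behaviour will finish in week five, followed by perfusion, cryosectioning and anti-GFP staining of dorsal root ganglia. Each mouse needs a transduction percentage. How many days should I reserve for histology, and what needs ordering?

Before filling in dates, I notice that the whole timetable assumes a protein will be plentiful enough to mark each cell that makes it. If a marker is barely above background, the count depends heavily on the cutoff and tends to omit weak cells. Extra days of scoring won't recover them.

Our marker is attached to a membrane channel, which is probably why it can stay too faint for antibodies even four to six weeks after injection. I could end up with percentages that are too low, by how much I can't say, and find out only after the tissue had been handled without regard for RNA.

So I will build the schedule around in situ hybridisation for the tag's mRNA. Cre-negative mice must join the injection list now and get the same viruses, because uninjected ones can't show leak. The kit, a matching eGFP probe and both control probes must arrive before perfusion. I will allow a provisional week for RNase-free sectioning, hybridisation and neuronal costaining, with negative-probe sections in every run. A second week goes to imaging at fixed settings and scoring at least 300 neurons per mouse against the negative-probe mean plus two standard deviations.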